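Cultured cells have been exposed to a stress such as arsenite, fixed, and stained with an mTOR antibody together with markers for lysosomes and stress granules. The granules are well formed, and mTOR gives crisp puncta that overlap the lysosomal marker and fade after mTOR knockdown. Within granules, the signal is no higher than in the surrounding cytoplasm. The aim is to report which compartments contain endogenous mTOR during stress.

**Likely cause.** The antibody may reveal only one pool. After arsenite, Cell Signaling 7C10 shows lysosomal mTOR, whereas Santa Cruz sc-1549-R shows mTOR in granules. A clean knockdown validates the signal you can see, but cannot uncover a population the antibody misses.

**Remedy.** Repeat the staining with an antibody for each compartment.

1. Obtain 7C10 and a demonstrated granule-detecting antibody. If sc-1549-R is unavailable, screen antibodies against different mTOR epitopes on arsenite-treated cells.
2. Prepare identically handled coverslips for both untreated and stressed conditions. The two named antibodies are rabbit, so they need separate coverslips.
3. Stain one with 7C10 and LAMP1, and its partner with the granule antibody and G3BP1 or TIAR. Include both markers where host species permit.
4. Stain another pair for Raptor with the markers. Arsenite moves this mTORC1 subunit from lysosomes to granules while 7C10 signal stays behind, so lysosomal mTOR does not prove that intact mTORC1 is there.
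5. For each antibody, divide the mean intensity inside each marker mask by that of nearby cytoplasm. Never compare brightness between antibodies to apportion total mTOR.
6. Test both antibodies by mTOR knockdown, paying most attention to granules. RagA and RagB depletion provides a further check, as it should make lysosomal staining diffuse.

**What to expect.** In serum-starved HeLa cells, an hour of 0.5 mM arsenite should cluster mTOR-positive lysosomes beside the nucleus in most cells, with the granule pool outside the clusters. If granules contain Raptor but appear to lack mTOR, question the antibody first.

**Limits.** Evidence for this selectivity is qualitative, and cross-reactivity is not fully excluded. The pattern applies to paraformaldehyde and Triton preparations, so repeat the controls when changing cells, stress or fixative.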